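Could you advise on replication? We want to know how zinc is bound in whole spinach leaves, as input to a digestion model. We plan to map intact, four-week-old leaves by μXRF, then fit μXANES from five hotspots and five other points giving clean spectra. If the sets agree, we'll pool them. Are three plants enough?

Before counting plants, notice that both sets must pass the same signal requirement. Measurements with a common blind spot agree however often you repeat them. Tethered-sugar and competition assays, for instance, can both miss a protein pocket that accepts only free sugar.

Your clean off-hotspot points may still be moderately zinc-rich, so their agreement says nothing about dilute tissue, which may hold most of the zinc. Spinach hotspots can look histidine-like while bulk tissue looks malate-like, probably in part for this reason. Your model could get the wrong ligand.

Compare hotspots with bulk instead. For each plant, record bulk XANES on matched tissue, kept frozen or measured intact with a broad beam, using the same standards and calibration. Feed the bulk fits into your model, and let their variation decide how many plants you need.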